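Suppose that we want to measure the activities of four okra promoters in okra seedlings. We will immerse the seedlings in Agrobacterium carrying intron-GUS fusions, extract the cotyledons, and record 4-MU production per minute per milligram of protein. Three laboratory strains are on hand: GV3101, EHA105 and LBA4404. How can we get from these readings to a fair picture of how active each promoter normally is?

A reading combines background with reporter made in inoculated tissue. Subtracting a promoterless control in the same strain gives net activity, N, but leaves any response of the promoter to infection. A bigger N is thus not necessarily a truer one.

In upland cotton cotyledons, LBA4404 can give severalfold more signal than the other two strains while inducing a wound marker most. That is not established for okra, so check both quantities.

Inoculate at least three seedlings per treatment with EHA105 or LBA4404, carrying your weakest construct, 35S intron-GUS or the promoterless control, and include mocks. Start with 0.01% Tween 20, which in cotton adds signal without the extra marker induction of Silwet L-77. Measure an okra wound marker against a reference gene, taking induction over mock as 2^(−ΔΔCt).

If EHA105 clears background, keep it. Otherwise, calculate each construct's gain, G = N(LBA4404)/N(EHA105). A gain confined to your promoter suggests infection-driven expression, so stay with EHA105, as you should if yours gains nothing. If both constructs gain similarly and the marker induction is tolerable, use LBA4404.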